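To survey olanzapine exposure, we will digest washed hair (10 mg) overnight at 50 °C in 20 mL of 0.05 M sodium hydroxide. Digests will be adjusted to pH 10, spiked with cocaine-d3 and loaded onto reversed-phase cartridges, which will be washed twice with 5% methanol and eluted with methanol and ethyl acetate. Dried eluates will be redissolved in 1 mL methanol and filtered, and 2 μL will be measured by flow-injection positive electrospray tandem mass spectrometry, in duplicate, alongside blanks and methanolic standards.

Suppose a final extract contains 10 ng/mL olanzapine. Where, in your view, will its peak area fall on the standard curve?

Since the 10 ng/mL is already in the final extract, I can set aside digestion losses and cartridge recovery. What matters is whether 20 pg of injected olanzapine gives the same signal in this extract as it does in clean methanol.

Overnight alkali releases keratin peptides, lipids, pigment products and residual hair-care compounds. Washing with 5% methanol removes much of the salt and very polar material, but hydrophobic components stay on the cartridge and elute with the drug. If only 0.1% to 1% of the hair survives, as a rough illustration, I get 10 to 100 μg/mL of matrix, a thousand to ten thousand times the olanzapine concentration. With flow injection, all of it reaches the spray together with the drug and competes for charge and droplet surface. Tandem mass selection cannot restore ions that never formed. The small injection and olanzapine's basicity help, but I doubt they overcome that excess, and neither blanks nor methanolic standards would show the loss.

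Could cocaine-d3 rescue the measurement? It would experience the same matrix, so a fall in its area would be a warning. But it cannot change olanzapine's raw area, and the ratio only corrects the result if two chemically different compounds are suppressed equally. It can also hydrolyse while standing at pH 10, which would distort the ratio independently.

I expect the area to fall well below that of the 10 ng/mL methanolic standard, plausibly severalfold lower and possibly below the usable curve, although the size needs measuring. I would spike processed blank hair extract to 10 ng/mL and compare it directly with the solvent standard. For the survey, I would use olanzapine-d3 and matrix-matched calibrators, adding chromatography or mixed-mode cation-exchange clean-up if suppression is strong. Until then, a weak signal would not establish low exposure.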